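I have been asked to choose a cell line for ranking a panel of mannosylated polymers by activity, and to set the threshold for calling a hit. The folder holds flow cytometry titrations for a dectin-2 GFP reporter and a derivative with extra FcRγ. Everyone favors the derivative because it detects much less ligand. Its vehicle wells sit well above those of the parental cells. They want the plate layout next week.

I could put the threshold just above vehicle and move on, but what are those cells seeing? They carry high-mannose glycans, as do their neighbors. With surplus FcRγ, dectin-2 is probably reporting them, and my supposed resting control is already stimulated.

I'll start three cultures today: untreated, 25 mM mannose to compete, and 25 mM galactose as a nonbinding comparison. GFP lingers, so they need 48 hours before the 16-hour mock incubation and flow readout. A fall confined to mannose would support recognition, as long as a dectin-1 response survives the same treatment. It won't tell me whether the glycans come from cells or serum. There is little precedent across lines, so I need this check.

Ranking also requires telling input levels apart. The favorite could have the lower EC50 and still transmit less. For each line, I'll maximize mutual information between dose and binned GFP over dose probabilities, repeat at several sample sizes N, and take the intercept against 1/N. I'll favor the higher capacity, then set the threshold from that line's own vehicle wells.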